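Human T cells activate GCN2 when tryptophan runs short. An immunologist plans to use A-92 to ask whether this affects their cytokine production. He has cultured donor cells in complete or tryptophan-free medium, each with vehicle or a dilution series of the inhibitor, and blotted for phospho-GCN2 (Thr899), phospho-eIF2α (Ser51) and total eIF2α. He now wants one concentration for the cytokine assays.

**How should he identify it?**

He should normalize phospho-eIF2α to total eIF2α, then find the smallest dose that stops the starvation-induced increase while leaving fed cells at or below baseline.

**Would strong phospho-GCN2 at that dose mean failure?**

It would not. GCN2 can keep phosphorylating itself at A-92 doses that block eIF2α phosphorylation. Escalating to remove the band may stress the cells and drive phospho-eIF2α back up.

**Is this established for T cells?**

The evidence is thin and mixed across labs, so he should confirm comparable suppression in GCN2-deficient T cells.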